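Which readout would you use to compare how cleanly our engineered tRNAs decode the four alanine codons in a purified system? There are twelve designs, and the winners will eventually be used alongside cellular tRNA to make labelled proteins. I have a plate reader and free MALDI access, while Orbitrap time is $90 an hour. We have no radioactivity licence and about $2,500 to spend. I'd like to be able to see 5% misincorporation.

I'd use MALDI on a short reporter peptide, then confirm the best two or three designs on the Orbitrap. MALDI can see 5% misincorporation in clean samples, whereas a fluorescent reporter mostly tells you how much protein was made.

Make four templates differing only at one alanine codon, encoding a tagged peptide of 1,500 to 2,500 Da with an arginine for good ionisation. Twelve designs against four codons is 48 reactions, and 5 µL each for an hour at 37 °C should do.

- Include competition from the start. Use total cellular tRNA, alanine and its synthetase at the levels you eventually expect, since decoding without competitors can give a different ranking. Native tRNAs can invade an unmodified transcript's codon even with a third-position mismatch. Start each engineered tRNA at about 10 to 20 µM and check that charging is comparable.
- Use your intended label if possible. Its product should sit at least 10 Da from the alanine version, avoiding shifts near 16, 22 and 38 Da, where oxidation and salt adducts appear.
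- Calibrate with the two quantified peptides mixed at 0, 2, 5, 10 and 50% minor product, in both directions, because they may ionise differently.
- Run each template without engineered tRNA to establish the background. Desalt on C18 tips, spot in triplicate and compare peak areas without saturating the main peak.

Score both alanine at the intended codon and label at the other three, then repeat the best designs in independent reactions. Allow roughly $1,300 for translation reagents, $600 for templates, standards and cleanup, and $540 for six Orbitrap hours. Spend those hours on digests of a real labelled protein, since sequence context matters and 5% error at each of twenty alanines leaves only about a third of the molecules correct.

If native tRNAs outcompete every design, replacing only the broad wobble reader may not be enough. If your application allows, replace all native alanine tRNAs with transcripts to even the competition, and use hyperaccurate S12 ribosomes, which reject some mismatches. The benefit for alanine is uncertain, so recheck all four reporters, especially GCA.

Run the standards before buying all the reagents. If the 5% mixture isn't clearly above background, change the reporter, or use MALDI just to discard poor designs and rank the rest by LC-MS.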